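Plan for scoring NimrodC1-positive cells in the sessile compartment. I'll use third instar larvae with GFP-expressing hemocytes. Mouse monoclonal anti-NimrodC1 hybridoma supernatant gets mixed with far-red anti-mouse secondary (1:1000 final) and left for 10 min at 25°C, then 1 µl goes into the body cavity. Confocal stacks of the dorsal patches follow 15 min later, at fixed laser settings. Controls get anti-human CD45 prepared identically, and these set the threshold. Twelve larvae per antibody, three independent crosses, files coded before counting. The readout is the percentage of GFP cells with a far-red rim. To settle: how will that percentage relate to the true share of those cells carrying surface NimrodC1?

Premixing could matter if it changed what the antibody binds. However, the secondary attaches mostly to constant regions, leaving NimrodC1 recognition intact, and flies lack mammalian-type Fc receptors. Plasmatocytes could engulf aggregates, but that gives puncta rather than rims, and your identically prepared CD45 control should reveal it.

Insufficient label is the other concern. Assuming a 1–2 mg/ml secondary stock, you inject roughly 4–8 billion fluorescent molecules for around ten thousand hemocytes, or several hundred thousand per cell. Excess unlabelled primary may dim the rims, but NimrodC1 is abundant, so this should mainly cost you weak expressers. Sessile patches are open to the hemolymph, and 15 minutes should suffice to reach all but the most tightly packed surfaces.

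I would expect your percentage to track the true share closely, with a small undercount from dim or buried cells. Most GFP cells should have rims, since plasmatocytes dominate these patches, while crystal cells should be negative. Some stocks carry nimC1 alleles lacking the epitope, so stain a quick bleed if yours is untested. Otherwise, run it as planned.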